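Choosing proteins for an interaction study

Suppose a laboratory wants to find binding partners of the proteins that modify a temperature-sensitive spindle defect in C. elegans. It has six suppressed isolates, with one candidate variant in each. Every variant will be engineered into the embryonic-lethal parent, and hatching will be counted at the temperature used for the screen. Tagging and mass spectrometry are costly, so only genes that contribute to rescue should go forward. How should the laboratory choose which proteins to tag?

A gene wrongly excluded now will never be used as bait, and hatching at the screening temperature can cause exactly that error. An allele on which an isolate's rescue depends may give almost no rescue once engineered into the parent. How common this is remains unknown, since the evidence comes from a single allele, so each weak candidate needs checking.

Accept the variants that clearly rescue under screening conditions. Assay the rest slightly cooler as well, confirming the temperature where the plates sit. Half a degree can expose rescue, although it is only a working offset. Include the unedited parent at both temperatures, because its own hatching may improve. Its surviving fraction is the baseline, unless the variant is harmful alone, in which case multiply the surviving fractions of the two single mutants. A variant clearly above baseline only in the cooler assay is a partial suppressor.

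For those still negative, change the variant back to wild type in its isolate, and compare reverted and unreverted worms at the screening temperature. Tag the proteins whose variants rescue at either temperature or whose reversion clearly weakens rescue, and leave out the others.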